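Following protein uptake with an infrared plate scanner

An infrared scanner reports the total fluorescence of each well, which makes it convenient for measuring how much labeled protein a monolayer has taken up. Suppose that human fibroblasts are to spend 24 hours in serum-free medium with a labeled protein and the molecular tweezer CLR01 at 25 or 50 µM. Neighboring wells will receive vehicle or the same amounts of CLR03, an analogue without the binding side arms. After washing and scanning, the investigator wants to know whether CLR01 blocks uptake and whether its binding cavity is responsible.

The scanner cannot distinguish less uptake from fewer cells, and here the negative control is the likelier source of damage. Under these conditions CLR03 can depress MTT viability above 16.7 µM, although fibroblasts tolerate CLR01 at 50 µM. If CLR01 leaves a fraction r of the vehicle signal and CLR03 leaves a fraction v of the cells, their ratio is roughly r/v. Halved uptake would look like a reduction of only one third if the control wells lost a quarter of their cells.

Begin, therefore, by finding each compound's own limit. Run both dilution series at the assay's density, medium and duration, with several points between 15 and 50 µM. Accept doses that keep MTT signal and nuclear counts at 90% of vehicle or better. This pilot matters because the 16.7 µM boundary rests on little evidence.

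Next, add equal-dose pairs that pass for both compounds, probably 5 and 15 µM, and judge specificity there. Evaluate higher CLR01 doses against vehicle, with viability measured alongside. If uptake falls only at those doses, the cavity's role remains untested.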